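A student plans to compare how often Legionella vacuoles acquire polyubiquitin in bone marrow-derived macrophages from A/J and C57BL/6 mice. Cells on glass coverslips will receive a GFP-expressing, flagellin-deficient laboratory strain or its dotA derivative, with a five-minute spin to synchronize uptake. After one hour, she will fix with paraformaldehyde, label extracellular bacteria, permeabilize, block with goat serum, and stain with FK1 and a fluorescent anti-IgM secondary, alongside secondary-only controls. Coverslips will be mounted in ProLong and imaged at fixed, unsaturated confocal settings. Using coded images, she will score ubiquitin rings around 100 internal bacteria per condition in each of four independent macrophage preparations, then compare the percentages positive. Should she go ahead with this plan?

The comparison depends on the vacuoles left on the coverslip representing those that formed in each mouse background. C57BL/6 macrophages detect flagellin through NAIP5 and can die by pyroptosis, whereas A/J cells respond weakly. That could selectively remove C57BL/6 cells containing secretion-competent bacteria, the very ones likely to have rings. Her flagellin-deficient strain removes that trigger, and fixation at one hour leaves little time for slower death pathways or bacterial replication to skew the count.

Bacteria that never entered a cell could dilute the percentage, especially if uptake differs between backgrounds. Labelling them before permeabilization excludes them, and the spin keeps vacuole ages reasonably similar. Internal bacteria could also disappear from the count if they lost GFP in acidic, degradative compartments. At one hour, however, most should remain intact and fluorescent, and any loss would mainly affect dotA bacteria, which should be almost entirely negative anyway.

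The ubiquitin itself should survive processing, since it is covalently attached to proteins that paraformaldehyde fixes in place. FK1 recognizes polyubiquitin conjugates and is an IgM, so the secondary is appropriate. Macrophage Fc gamma receptors bind IgM poorly, while the serum block and secondary-only controls address background from the secondary. The dotA strain shows whether rings depend on effector delivery. FK1 may miss Legionella's unconventional phosphoribosyl-linked ubiquitin, but her question concerns polyubiquitin, and the same limit applies to both backgrounds.

Finally, curing mountant can flatten cells and dim GFP somewhat. That would matter more for volumes or absolute intensities than for the presence of a ring, scored on identically treated coverslips at fixed, unsaturated settings.

None of these risks seems likely to create or conceal a meaningful difference in the proportion of polyubiquitin-positive vacuoles at one hour. I am fairly confident the design answers her question, and she should go ahead as planned.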